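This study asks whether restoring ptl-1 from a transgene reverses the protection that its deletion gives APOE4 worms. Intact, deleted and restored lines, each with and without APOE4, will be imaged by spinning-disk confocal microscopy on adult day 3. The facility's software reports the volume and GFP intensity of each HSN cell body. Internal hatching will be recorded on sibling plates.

The groups differ in ptl-1, whose deletion alone makes somas look larger and dimmer, confounding both software outputs. Our primary endpoint will therefore be the fraction of proximal axons with extra right-angle turns, atypical 45° stretches or anterior hooks, compared by chi-squared test. All imaged adults will receive FUdR from mid-to-late L4. Additional L4 and day 1 imaging will test for developmental misrouting. Blebbing, beading and loss will be scored separately and blind, with loss confirmed independently of GFP. Because support comes from one laboratory, each endpoint must track internal hatching in unsterilized siblings.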